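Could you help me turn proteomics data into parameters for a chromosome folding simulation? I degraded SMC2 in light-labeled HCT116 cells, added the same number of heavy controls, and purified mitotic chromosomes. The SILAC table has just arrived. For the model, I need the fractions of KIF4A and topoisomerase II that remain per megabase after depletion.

Those parameters need a new preparation. Condensin-depleted chromosomes appear fragile, so mixing cells can halve their relative recovery, which your model would read as lower occupancy. Dividing the existing table by H4 may not rescue it.

Isolate the two populations separately, quantify DNA by PicoGreen before adding SDS, and mix equal DNA masses. Check that core histones sit near 1:1. Your remaining fraction is then R_protein/R_H4, with R as light/heavy.

This rests on one chicken cell line, so compare your own DNA yields per mitotic cell and image both proteins in intact cells.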